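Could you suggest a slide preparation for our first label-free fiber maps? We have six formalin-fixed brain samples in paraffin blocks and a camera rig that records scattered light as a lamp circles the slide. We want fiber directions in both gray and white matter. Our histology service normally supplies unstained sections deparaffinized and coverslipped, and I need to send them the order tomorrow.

Order 5 µm sections with the paraffin left in, dried below its melting point. Specify no xylene, alcohols, stain or solvent-based mountant.

Scattering needs refractive index differences, which wax probably enhances around fibers. The service's usual slides would show white matter but leave gray matter directions buried in noise, and staining would only partly help.

Scan the waxed slides with one fixed exposure chosen on them. Because the gray matter advantage is not firmly established, look for coherent orientations that repeat between neighboring sections before returning anything for staining.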